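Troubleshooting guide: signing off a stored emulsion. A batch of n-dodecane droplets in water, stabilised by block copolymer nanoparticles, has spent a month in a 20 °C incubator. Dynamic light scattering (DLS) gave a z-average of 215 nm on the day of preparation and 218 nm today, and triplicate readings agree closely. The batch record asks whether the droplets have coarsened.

Leave the answer as "undetermined" for now. A z-average can stay flat for weeks while droplets ripen and their distribution broadens or splits in two. Retrieve both DLS polydispersities, and treat a clear rise as evidence of broadening. Then run the stored batch and a matching fresh preparation by analytical centrifugation, which separates droplets by size before detecting them. Overlay the volume-weighted cumulative distributions. Compare their standard deviations first, since width may reveal ageing best, then their means and coarse tails. Record the batch as stable only if the differences fall within replicate scatter.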